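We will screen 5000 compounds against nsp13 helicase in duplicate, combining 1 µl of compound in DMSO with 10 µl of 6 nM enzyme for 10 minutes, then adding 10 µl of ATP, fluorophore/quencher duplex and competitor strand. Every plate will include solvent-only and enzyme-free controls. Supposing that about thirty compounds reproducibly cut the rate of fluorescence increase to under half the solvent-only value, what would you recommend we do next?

Take the thirty compounds forward to dose-response confirmation, then test the survivors for assay interference and specificity. A reproducible hit rate of 0.6% is plausible and leaves a manageable number to follow up.

The screen supports that step. DMSO makes up 1 µl in 21 µl, or about 4.8%, and roughly 9% during preincubation, which could shift the helicase's activity. However, the solvent-only wells receive the same exposure, and hits are defined against their rate. Any solvent effect is already in that baseline and cannot explain why thirty particular compounds halve it.

I would proceed in this order:

1. Retest fresh stocks of confirmed identity and purity in a series of about ten concentrations, keeping DMSO constant. Fit IC50 values from initial rates.

2. Add each compound to already unwound fluorescent product without enzyme. This identifies quenching or absorbance that lowers the signal without slowing the helicase.

3. Repeat the curves with about 0.01% non-ionic detergent, if it is not already present. A large loss of potency suggests aggregation.

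4. Check for duplex binding by dye displacement or melting temperature, since stabilising the substrate can slow unwinding.

5. Confirm inhibition in a gel-based unwinding assay, and test an unrelated helicase for selectivity.

These are the usual steps for turning primary hits into credible inhibitors, and you should expect the list to shrink. For the compounds that remain, measure ATPase activity and vary the ATP and nucleic acid concentrations to learn how they act. Prioritise those with good potency, selectivity and tractable chemistry for direct binding measurements, followed by cell-based antiviral testing with cytotoxicity measured in parallel.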